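Neuroscientists use a mouse called Aldh1l1-CreERT2 to switch off genes in astrocytes. You might expect nerves in the tongue to be untouched, and even use them as a control. But their Schwann cells express the same marker, and the targeted protein can drop there too. An effect in those nerves could easily be pinned on astrocytes.

The broader point is that we name a tool for what we first saw it recognise, and then forget how much we never examined. Keep that in mind as we turn to signalling.

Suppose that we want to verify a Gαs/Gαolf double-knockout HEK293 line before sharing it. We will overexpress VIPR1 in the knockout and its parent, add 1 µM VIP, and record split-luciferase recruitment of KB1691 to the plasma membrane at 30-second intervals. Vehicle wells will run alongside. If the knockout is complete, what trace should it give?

Many of you will say a flat line. But KB1691 is called a Gs sensor in the way that mouse is called an astrocyte line, and our Schwann cell is Gq/11. VIPR1 activates that family too, and the knockout still has it. So expect a quick, brief response even with no Gs at all. If you read that as leftover Gs, you might throw away a perfectly good line.

Both KB1691 and Nb37 report Gq/11-dependent activity, so you must block it before asking about Gs. Divide each cell suspension in two. Give one portion 1 µM YM-254890, the Gq/11 inhibitor, and the other matched DMSO. Wait 30 minutes at 37°C, then record with the drug still there. The parent should retain a response and a complete knockout should go flat. Judge the line on those inhibited traces.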